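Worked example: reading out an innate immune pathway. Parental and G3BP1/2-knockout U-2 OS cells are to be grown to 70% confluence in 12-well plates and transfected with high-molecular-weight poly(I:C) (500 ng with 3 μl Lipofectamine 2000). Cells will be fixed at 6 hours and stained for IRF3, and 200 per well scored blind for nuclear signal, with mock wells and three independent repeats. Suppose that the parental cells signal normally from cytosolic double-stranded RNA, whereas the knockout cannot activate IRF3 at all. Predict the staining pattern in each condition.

I'll trace the signal first. Lipofectamine delivers poly(I:C) to the cytosol, where MDA5 and RIG-I engage MAVS, leading TBK1 to phosphorylate IRF3. IRF3 then dimerizes and accumulates in the nucleus. Resting IRF3 shuttles, but export dominates, so it looks mainly cytoplasmic. Six hours is a reasonable time to see the shift.

Could the knockout show nuclear IRF3 by another route? Some poly(I:C) stays in endosomes, where TLR3 could detect it without MAVS. However, the supposition is that these cells cannot activate IRF3 at all, which covers that route too. Basal shuttling might give faint nuclear staining, but it would appear equally in mock wells and would not resemble real accumulation.

I also wonder whether the response could erase its own evidence. Double-stranded RNA activates PKR and RNase L, shutting down translation and eventually killing some cells. Yet IRF3 translocation uses protein that is already present, so it does not need translation. Cell loss would have to remove nearly all responding parental cells to hide the difference, which is unlikely by six hours at this dose. Some rounding and uneven delivery are more plausible, and would lower the positive fraction without abolishing it.

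I therefore predict diffuse cytoplasmic IRF3 with comparatively dark nuclei in both mock-treated lines, with at most a few percent scored positive. Parental cells given poly(I:C) should show a mixed field, with a substantial fraction, roughly tens of percent depending on delivery, having bright nuclei and depleted cytoplasm. Knockout cells given poly(I:C) should still stain for IRF3, but it should remain cytoplasmic, with nuclear scores at their mock level. Under the stated supposition, only the treated parental cells show clear nuclear accumulation.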